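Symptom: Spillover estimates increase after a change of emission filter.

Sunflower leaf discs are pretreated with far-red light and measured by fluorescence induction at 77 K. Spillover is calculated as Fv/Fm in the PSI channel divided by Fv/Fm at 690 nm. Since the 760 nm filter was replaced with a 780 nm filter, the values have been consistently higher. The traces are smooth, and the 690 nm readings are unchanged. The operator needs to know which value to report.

Choose the PSI filter from an Fv/Fm spectrum, then correct for residual PSII light. Going redder backfires because PSI emission dies away sooner than PSII's tail, which imitates spillover. Both existing values are probably too high.

1. Record R = Fv/Fm and Fm on fresh, matched discs at 690 nm and at 10 nm intervals over 730–780 nm.
2. Select the bottom of the trough, typically 750 nm.
3. Across 730–780 nm, adjust a, b and RI to fit R = γR690 + (1 − γ)RI, where γ = (a + bλ)/Fm(λ) is PSII's contribution.
4. For the selected filter, spillover equals (R/R690 − γ)/(1 − γ).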